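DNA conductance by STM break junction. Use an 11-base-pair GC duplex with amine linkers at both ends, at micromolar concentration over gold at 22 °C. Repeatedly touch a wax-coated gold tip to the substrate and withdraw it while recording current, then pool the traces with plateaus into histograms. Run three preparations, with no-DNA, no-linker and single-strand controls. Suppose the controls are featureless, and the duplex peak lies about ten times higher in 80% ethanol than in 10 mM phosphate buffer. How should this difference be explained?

Featureless controls tie the peak to linker-bound duplex, so the question is what ethanol changes in that junction. Lowering water activity with 80% ethanol drives GC-rich DNA from the B form towards the A form, altering base overlap and electronic coupling along the guanine-rich stack. Charge transport is sensitive enough to these for a tenfold change to be reasonable.

Withdrawal could strain the duplex, so the plateaus need not represent fully relaxed DNA. To explain the difference, however, strain would have to suppress conductance about tenfold more in one solvent. The linkers and pulling procedure are the same, and substantial unstacking tends to end a plateau rather than sustain one. Strain may broaden or somewhat shift both peaks, but is unlikely to create their separation.

The solvent could also alter leakage or the contacts. Leakage is limited by the wax and would not produce a duplex-specific peak, while changes at the same amine-gold contacts are more likely to contribute a modest factor than the whole decade.

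The difference is best explained by an ethanol-induced B-to-A transition, with the A-form duplex conducting about ten times better in these junctions. Circular dichroism in both solvents would confirm the structural assignment, and the peak should return to its lower value on restoring buffer.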